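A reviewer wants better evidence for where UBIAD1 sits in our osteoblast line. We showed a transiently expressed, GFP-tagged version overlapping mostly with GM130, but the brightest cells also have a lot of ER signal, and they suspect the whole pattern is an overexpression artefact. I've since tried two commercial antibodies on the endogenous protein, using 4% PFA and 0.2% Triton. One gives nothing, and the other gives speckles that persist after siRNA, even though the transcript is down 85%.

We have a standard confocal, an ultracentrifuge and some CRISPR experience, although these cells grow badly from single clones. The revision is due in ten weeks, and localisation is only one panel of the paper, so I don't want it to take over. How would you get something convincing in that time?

I'd knock a small tag into endogenous UBIAD1 and image the edited pool, which avoids both overexpression and cloning. Even a few percent edited cells is enough.

Order two guides cutting near the terminus your GFP fusion tolerated, with single-stranded donors carrying ALFA or 2×HA, roughly 40 to 60 base arms and a mutation to block recutting. Electroporate as Cas9 RNPs, then confirm by junction sequencing and a blot. Co-stain for the tag with GM130 or TGN46 and calnexin, and quantify about 30 positive cells in each of three experiments. Unedited cells and your siRNA provide the specificity controls. Allow three weeks for reagents and editing, two for validation and two for imaging.

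The main risk is a dim signal, so make an inducible lentiviral pool in parallel. If the knock-in isn't visible by week five, show that the pattern holds at the lowest detectable induction. Gradient fractionation is only worthwhile if one antibody gives an siRNA-sensitive band on a blot, and I'd stop trying them for staining.

Keep serum and feeding consistent, and avoid statins. UBIAD1 cycles between ER and Golgi and stays in the ER when GGPP is low, so some ER signal may be real, which is worth telling the reviewer.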